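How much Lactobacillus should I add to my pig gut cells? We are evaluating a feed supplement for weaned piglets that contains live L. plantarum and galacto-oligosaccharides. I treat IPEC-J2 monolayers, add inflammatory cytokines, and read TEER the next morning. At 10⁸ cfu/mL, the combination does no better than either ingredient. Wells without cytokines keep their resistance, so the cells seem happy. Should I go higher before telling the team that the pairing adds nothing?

Live bacteria can multiply thousands of times overnight, so what you add only sets their starting point. Oligosaccharides can help a small inoculum grow dense, whereas a large one gets there unaided. Joint protection can therefore peak low and vanish above 10⁷ cfu/mL.

Go lower. Center your next plate on 10⁵ cfu/mL, with tenfold steps from 10³ to 10⁸, using bacteria washed free of broth. Run each with and without oligosaccharides, all with cytokines. Include oligosaccharides alone, cytokines alone and a known protective treatment.

For each well, divide final TEER by baseline and subtract the same ratio for cytokines alone. Choose the inoculum where the combination's gain most exceeds the two separate gains added together, then repeat it independently.

Your cytokine-free wells cannot approve a dose, because overdosed monolayers may look healthy until challenged. Nor should yellow medium disqualify one, since protective cultures can reach pH 5.

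The evidence for 10⁵ is narrow and comes from human cells facing a toxin. Your pairing may peak elsewhere or never work, and the series will show which.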